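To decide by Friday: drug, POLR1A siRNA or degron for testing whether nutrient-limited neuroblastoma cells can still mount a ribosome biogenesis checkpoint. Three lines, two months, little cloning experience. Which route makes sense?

Go with the drug. It acts within hours, so you can establish nutrient limitation first and then challenge all three lines on the same schedule. POLR1A siRNA takes two to three days, with uneven knockdown and time for adaptation. A degron is the cleanest option for a longer project, but three validated knock-ins in two months is unrealistic with little cloning experience.

I'd start with BMH-21 at around 0.5 to 1 µM and confirm with 5 nM actinomycin D. Avoid relying on CX-5461, whose topoisomerase II poisoning can activate p53 through DNA damage. Before Friday, check your lines' TP53 status, since the classic checkpoint needs functional p53. SH-SY5Y and IMR-32 are wild type, whereas SK-N-BE(2) and SK-N-AS are defective.

Spend two weeks finding doses and a limitation that lowers phospho-S6 while leaving cells viable. Try 16 to 24 hours at a tenth of the normal level of your chosen nutrient, with dialysed serum in both arms. Be careful with complete glutamine withdrawal, which can kill MYCN-amplified cells.

Titrate each drug in the limited medium too. When glutamine is short, a dose that works in fed cells may neither lower pre-rRNA nor raise p53, mimicking a lost checkpoint. A higher dose can restore both with CX-5461, but check this for your own drugs and lines.

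Over the next three weeks, run three independent repeats comparing fed and limited cells, each with its own vehicle. Measure 47S pre-rRNA at three hours, p53 protein and p21 mRNA at six to eight hours, and EdU at 24 hours, remembering that starvation alone may stop cycling. Include 10 µM nutlin-3a throughout. If limited cells raise p53 with nutlin but not with Pol I inhibition, the defect probably lies in ribosomal stress signalling, provided pre-rRNA fell. Otherwise, raise the dose first. If nutlin also fails, they may simply be making too little p53.

Use the remaining time to knock down RPL11 or RPL5 in your best line, with 10 to 20 nM siRNA given 48 hours before the drug. Losing the p53 response is your strongest evidence that it is this checkpoint, so order those siRNAs now. If you needed higher doses, also check γH2AX for DNA damage. POLR1A siRNA is the fallback if the two drugs disagree, using two independent duplexes and transfecting before you limit nutrients.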